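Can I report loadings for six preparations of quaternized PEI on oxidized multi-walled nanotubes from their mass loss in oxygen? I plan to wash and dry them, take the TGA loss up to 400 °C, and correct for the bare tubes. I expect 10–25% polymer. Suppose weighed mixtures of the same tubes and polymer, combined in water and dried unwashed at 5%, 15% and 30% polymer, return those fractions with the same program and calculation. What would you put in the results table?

Keep the heating program and calculation identical to those used for your weighed mixtures, and go ahead. Their agreement is what justifies your numbers.

The concern with such samples is that oxidized multi-walled tubes coated with quaternized hyperbranched PEI can lose much more below 400 °C in oxygen than the blank and a nitrogen-based polymer estimate account for. Some tube carbon probably burns along with the coating, and would be counted as polymer. A bare-tube run alone cannot rule that out.

Your mixtures test it directly. They contain the same two materials in contact, their compositions are known because nothing was washed away, and they bracket the loadings you expect. If they return their weighed fractions, the calculation is validated for those materials and conditions over that range.

So wash and dry the six preparations, measure each loss up to 400 °C, and apply the same blank correction. Enter the results in your table as polymer loadings, and describe the mixture check in your methods.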